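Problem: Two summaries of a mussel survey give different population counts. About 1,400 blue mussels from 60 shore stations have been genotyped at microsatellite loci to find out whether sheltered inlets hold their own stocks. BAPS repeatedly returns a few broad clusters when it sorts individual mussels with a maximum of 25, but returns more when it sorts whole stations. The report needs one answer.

Compare the best log marginal likelihoods of the two analyses, using identical mussels, loci and model. Every grouping of stations is also a grouping of mussels, so a lower individual score means that search fell short, however repeatable it was. A maximum of 25 restricts the starting partition and can hide small, faintly distinct stocks. Increase it into the hundreds, in large jumps, until the individual score catches up with the station score or passes it, and then stops rising. Alternatively, initialize from the station solution if that option exists. Report the best-scoring partition.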